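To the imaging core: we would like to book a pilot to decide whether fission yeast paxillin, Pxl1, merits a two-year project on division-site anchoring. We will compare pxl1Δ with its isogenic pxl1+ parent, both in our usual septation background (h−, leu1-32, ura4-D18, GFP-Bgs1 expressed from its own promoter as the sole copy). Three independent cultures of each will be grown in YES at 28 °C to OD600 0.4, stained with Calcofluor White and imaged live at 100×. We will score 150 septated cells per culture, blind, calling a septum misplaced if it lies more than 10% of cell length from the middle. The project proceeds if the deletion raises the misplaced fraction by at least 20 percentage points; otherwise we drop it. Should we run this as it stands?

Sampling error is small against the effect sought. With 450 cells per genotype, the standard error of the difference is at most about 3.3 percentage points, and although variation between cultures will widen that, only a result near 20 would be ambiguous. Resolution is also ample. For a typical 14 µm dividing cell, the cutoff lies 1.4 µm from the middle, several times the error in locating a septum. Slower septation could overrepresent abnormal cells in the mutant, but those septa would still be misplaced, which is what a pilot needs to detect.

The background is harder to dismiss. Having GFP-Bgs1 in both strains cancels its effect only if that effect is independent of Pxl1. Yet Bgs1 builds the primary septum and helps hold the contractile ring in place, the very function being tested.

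The two possible errors need separate attention. If the fusion aggravates the deletion, a weak phenotype could launch the project. If it compensates for the deletion, a strong phenotype could end it. A normal-looking parent excludes neither, and native promoter expression says nothing about how the tagged protein behaves.

Argument establishes only that both errors are possible. Which one threatens here is an empirical matter, and the limited experimental evidence points one way: cells lacking Pxl1 show less ring sliding and milder septation defects when their Bgs1 carries GFP. Greater stability of the enzyme is a suspected cause, but is unproven. With untagged Bgs1, the deletion misplaces roughly three septa in ten, against almost none in the parent, so a rescue of little more than a third would take the difference below 20 points. The pilot could then reject Pxl1 despite a real effect large enough to qualify.

The booking should therefore wait for pxl1Δ and its isogenic parent carrying untagged bgs1+, with the Calcofluor scoring and the threshold unchanged. Including the tagged pair in the same session would reveal the size of the suppression in this background, but only the untagged pair should decide the project.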